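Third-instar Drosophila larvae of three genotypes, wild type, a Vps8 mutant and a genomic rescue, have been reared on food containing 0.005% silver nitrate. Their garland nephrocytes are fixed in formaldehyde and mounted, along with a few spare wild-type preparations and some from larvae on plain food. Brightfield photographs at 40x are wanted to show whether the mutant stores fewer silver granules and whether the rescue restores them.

The procedure follows from how a granule comes to appear in a photograph.

A nephrocyte takes up silver from the haemolymph and delivers it to lysosomes. The camera registers the resulting inclusion only if it transmits noticeably less light than its surroundings. Fresh inclusions can be just yellowish, so direct photography may miss them and make wild type resemble the mutant.

Brief ultraviolet exposure turns them permanently brown, probably by reducing silver compounds to metal. Visibility therefore depends on both stored silver and past illumination. Shielding the slides leaves the granules pale, while casual exposure darkens them unevenly. To compare storage, we must give every cell the same deliberate dose.

1. Dose depends on intensity and time, so warm up the mercury lamp and fix the objective, attenuation and fluorescence field diaphragm.
2. Lamps differ, so photograph a spare wild type through brightfield after cumulative DAPI-cube exposures of 0, 5, 10, 20 and 40 seconds. Take the shortest time beyond which darkening stops. About 10 seconds has worked with a 100 W lamp, though it is not a proven optimum.
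3. Developed granules are what you will record, so set the camera on a developed wild type and lock it.
4. Searching by fluorescence adds dose, so locate clusters in brightfield. Record any fluorescent labels first, with equal exposures, since UV can bleach them.
5. Illuminate each cluster through the DAPI cube for the chosen time, avoiding overlaps. Include apparently empty clusters, since pale granules can look like none.
6. Granules occupy different depths, so close the shutter, take several brightfield planes and focus-stack them.
7. Treat the plain-food cells identically. They should show no brown granules.

Darkness has not been shown to be proportional to silver content, so interpret the images qualitatively. If mutant cells remain empty, a short fluorescent dextran pulse in fresh tissue helps separate failed uptake from failed lysosomal delivery.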